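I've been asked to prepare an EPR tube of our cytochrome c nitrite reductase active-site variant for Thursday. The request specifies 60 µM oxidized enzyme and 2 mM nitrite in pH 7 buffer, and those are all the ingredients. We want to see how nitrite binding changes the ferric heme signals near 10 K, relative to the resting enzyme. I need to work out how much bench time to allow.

A variant with nitrite makes me wonder whether I need the long preparation. That applies when the goal is a heme nitrosyl and reductant is limited. In one such variant at least, stopping at 30 minutes costs half or more of the signal, and 30 equivalents of the NO donor DEANO plus another hour bring the sites to about full occupancy.

But this tube contains no reductant, and the signals we want are ferric. I have no nitrosyl to build up. Added NO could bind the heme and change the very state I'm supposed to measure, so ordinary mixing and freezing is right.

What I do need is a matched pair. I'll split one enzyme stock, add nitrite to one half and the same volume of buffer to the other, and fill matched tubes to the same height. Both will be recorded at the same temperature and nonsaturating power. I'll book a short bench slot on Thursday morning, mix the samples, and freeze them without donor or an extra hour.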